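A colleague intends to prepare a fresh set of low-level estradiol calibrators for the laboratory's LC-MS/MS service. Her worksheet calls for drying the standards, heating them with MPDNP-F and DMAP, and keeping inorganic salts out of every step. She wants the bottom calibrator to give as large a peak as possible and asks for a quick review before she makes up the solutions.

The base would need changing if she were using a sulfonyl chloride. There, DMAP yields about a third less signal than carbonate buffer with dansyl chloride, and less than half the buffer's signal with pyridine-3-sulfonyl chloride, so quinuclidine in acetonitrile is the salt-free choice.

Her worksheet, however, specifies MPDNP-F, an activated aryl fluoride. With this reagent, DMAP converts estradiol almost completely and gives slightly more signal than quinuclidine does. Switching would gain her bottom calibrator nothing. She should make up the solutions as written.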